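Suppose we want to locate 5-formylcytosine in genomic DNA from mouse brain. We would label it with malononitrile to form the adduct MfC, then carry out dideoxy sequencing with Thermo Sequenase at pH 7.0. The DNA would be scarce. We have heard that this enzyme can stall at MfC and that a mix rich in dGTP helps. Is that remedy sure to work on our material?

No, although it is a sensible starting point, as the origin of the bands shows.

A gel records where strands end, so each band is the sum of terminated strands and stalled strands. On short synthetic templates at pH 7.0, Thermo Sequenase places either A or G opposite MfC, and pauses after A. Adding dATP because MfC "reads as T" therefore feeds the route that makes misleading bands.

Since the two nucleotides compete, roughly:

A insertions / G insertions ∝ [dATP] / [dGTP].

It follows that the ratio should fall. Use 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM each. On short templates this reduces stalling, though some remains.

Genomic DNA may behave differently, so test the last step on expendable material resembling your sample. Extend an MfC template and an unmodified copy without terminators, using both this mix and 75 µM of each dNTP. For each lane, calculate:

stall ratio = stall intensity / full-length intensity.

Commit the brain DNA if the new mix lowers the MfC-specific stall ratio, and run a terminator-free lane beside it.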